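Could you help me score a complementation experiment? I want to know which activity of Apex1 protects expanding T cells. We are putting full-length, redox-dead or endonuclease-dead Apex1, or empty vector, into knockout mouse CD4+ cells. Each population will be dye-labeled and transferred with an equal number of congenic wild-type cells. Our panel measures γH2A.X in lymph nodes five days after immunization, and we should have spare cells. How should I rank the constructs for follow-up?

Most people would award first place to the lowest γH2A.X, which could make empty vector the winner. Normal T cells signal strongly as they replicate and repair DNA. Apex1 deletion lowers that signal even while lesions and deaths mount, plausibly through lost incision, poor cycling and selective death. Successful rescue should bring γH2A.X back up.

1. Check empty vector against wild type first, with naive and activated references. The evidence is limited and other groups' findings conflict, so establish the direction yourself.
2. Divide the intensity of transduced cells by that of their wild-type partners in each animal. Expect empty vector below one and rescue near one.
3. Recalculate at equal division number and DNA content to see whether restored cycling explains the recovery.
4. Sort spare cells by genotype and division, and quantify abasic sites using an aldehyde-reactive probe, especially after the second division.
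5. Add annexin V and cleaved caspase-3 stains.

Rank chiefly by lesion clearance, restored proliferation and survival. Full-length and redox-dead Apex1 should pass, while endonuclease-dead Apex1 should resemble empty vector.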